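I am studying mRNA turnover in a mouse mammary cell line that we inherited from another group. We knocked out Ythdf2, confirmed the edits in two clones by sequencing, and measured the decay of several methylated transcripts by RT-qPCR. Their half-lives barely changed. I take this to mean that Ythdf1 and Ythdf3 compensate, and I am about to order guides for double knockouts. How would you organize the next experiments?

Measure all three YTHDF members in your parental cells before you order anything. Sequencing shows that you changed the DNA, but it does not show that the cells ever made YTHDF2 or the relatives you credit with replacing it. Both clones would inherit any gap.

Such gaps can occur in ordinary lines. Wild-type human HAP1 cells can lack FASTKD2, so deleting it may remove nothing, while deleting a relative may leave two members missing. Laboratories differ on that observation, and only a direct check will tell you whether your line has anything similar.

First, run RT-PCR and immunoblots for all three members beside mouse cells known to express them. The positive control separates true absence from a failed assay. Use primers and antibodies that distinguish the paralogs, and include a loading control.

Second, if YTHDF2 is absent, set aside the compensation claim. Move to an expressing line, or introduce Ythdf2 and measure decay against an empty-vector control.

Third, if a paralog is absent, report that and confine your claim to the one that is expressed. To test the missing protein, supply it to both parental and knockout cells and ask whether any knockout effect shrinks.

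Fourth, blot the family and associated decay factors in both clones. A relative that rises could mask a defect, and one that falls could cause an indirect effect. Adding Ythdf2 back should return them to parental levels.

Fifth, make double knockouts among the expressed members and compare them with the singles, one transcript at a time. Measure unspliced and mature RNA, and allow for relatives acting in opposite directions.

Sixth, measure synthesis of the encoded proteins before treating an RNA change as a functional change.

If all three are present and the other two stay constant after editing, read your existing clones as ordinary single knockouts.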